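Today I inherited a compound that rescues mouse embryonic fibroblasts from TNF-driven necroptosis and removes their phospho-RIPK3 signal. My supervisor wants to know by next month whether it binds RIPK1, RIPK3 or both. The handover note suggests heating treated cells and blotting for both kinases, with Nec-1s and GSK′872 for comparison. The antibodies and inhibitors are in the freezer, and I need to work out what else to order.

An unchanged cellular melting curve does not show that RIPK3 is unbound. GSK′872 binds and inhibits the purified kinase, yet I should expect its curve in cells to match vehicle even at 20 µM. Following the note could make a dual inhibitor look RIPK1-selective. The phospho-RIPK3 result cannot help, because blocking RIPK1 upstream also removes that signal. I will order both recombinant mouse kinase domains now.

First, I will combine 6–12 µg protein with SYPRO Orange in 25 µl and ramp from 25 to 80 °C at 1 °C per minute. My compound goes in as a threefold series from 30 µM. The controls are vehicle, Nec-1s for RIPK1, and 30 µM GSK′872 for RIPK3.

Second, I will discard the points after each fluorescence peak and fit a Boltzmann sigmoid to get the melting temperature, Tm. After subtracting vehicle, I will fit ΔTm = ΔTmax × C/(K + C), with C as compound concentration. K is an apparent affinity and may be over ten times the enzymatic IC50.

Third, I will confirm by ADP detection, incubating 10 nM RIPK3 or 200 nM RIPK1 with 10 µM ATP for four hours. Wells with 1 µM GSK′872 will mark complete RIPK3 inhibition.

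Fourth, I will test RIPK1 engagement in the fibroblasts beside Nec-1s, using 20 µM compound for an hour and three minutes of heating across 44–52 °C. I can add RIPK3 at 49–57 °C, recentering on my vehicle curve. The evidence for the missing shift is limited, and other ligands may differ, so a reproducible shift would deserve follow-up. Its absence would tell me nothing.

If my compound shifts and inhibits both purified domains, I will call it dual. If it does neither to RIPK3 while GSK′872 does both, it probably spares that kinase domain. Any RIPK1 negative will likewise need a responding control.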